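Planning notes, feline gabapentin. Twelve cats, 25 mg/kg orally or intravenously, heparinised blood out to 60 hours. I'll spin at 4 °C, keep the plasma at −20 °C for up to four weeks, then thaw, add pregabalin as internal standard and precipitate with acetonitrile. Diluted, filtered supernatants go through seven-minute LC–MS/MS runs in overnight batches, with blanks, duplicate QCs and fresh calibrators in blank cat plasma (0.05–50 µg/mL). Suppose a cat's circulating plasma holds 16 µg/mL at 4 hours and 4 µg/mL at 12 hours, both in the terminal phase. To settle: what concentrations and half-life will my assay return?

Starting at the blood tube, gabapentin has few places to go. It is a small, water-soluble zwitterion that binds little to protein and does not concentrate strongly in blood cells, so promptly separated plasma should represent what was circulating.

It could be lost by cyclising to its lactam in the freezer, on the bench or in the autosampler. However, that reaction is very slow without heat or harsh pH, and four weeks at −20 °C plus an overnight queue should cost far less than the usual 15% assay tolerance. Even an equal fractional loss from both samples would leave the half-life unchanged.

Some drug could stay in the protein pellet or filter, or have its ionisation suppressed. Pregabalin goes in before these steps and behaves similarly, and your cat plasma calibrators undergo the same losses and dilution, so little bias should remain. Both concentrations also sit comfortably within your curve.

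Your assay should return about 16 µg/mL at 4 hours and 4 µg/mL at 12 hours. That is two halvings in eight hours, giving a terminal half-life of about 4 hours and an elimination rate constant of 0.17 per hour.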